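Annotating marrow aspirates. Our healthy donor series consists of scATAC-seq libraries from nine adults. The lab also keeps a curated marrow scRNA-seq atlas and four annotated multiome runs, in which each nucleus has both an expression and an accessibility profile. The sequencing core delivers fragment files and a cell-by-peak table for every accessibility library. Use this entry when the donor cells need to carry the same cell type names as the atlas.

1. Convert accessibility to gene activity in both the multiome and donor libraries, counting fragments across gene bodies plus 2 kb upstream. The core's peak table preserves distal enhancers, but it can classify worse, probably because each cell registers so few peaks.
2. Match gene definitions and normalization across libraries, so that fitted weights carry over.
3. Keep the multiome as your bridge, because it teaches the model how accessibility relates to RNA-defined identity.
4. In Seurat, compute the bridge's ATAC reduction from gene activity, project the donors into it, and run bridge integration against the atlas. Although designed for peaks, this workflow can also benefit from aggregation.
5. Map atlas and multiome labels to common categories. Let each run serve as the bridge and predict the other three from ATAC alone, once with each input. Average the per-type misclassification rates so that rare populations count equally, and keep the input with lower error.
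6. Review fine subtypes separately, since support for them is thinner. Retain the peaks for questions about individual enhancers.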